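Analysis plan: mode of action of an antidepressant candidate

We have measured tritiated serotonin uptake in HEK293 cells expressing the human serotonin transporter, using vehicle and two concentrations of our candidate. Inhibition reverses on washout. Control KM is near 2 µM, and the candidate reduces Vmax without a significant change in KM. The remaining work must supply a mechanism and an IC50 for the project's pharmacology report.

The primary endpoint will be R, the IC50 at 0.1 µM serotonin divided by that at 10 µM, with its 95% confidence interval. Complete inhibitor titrations will run together at 0.1, 2, and 10 µM, with linear uptake and our original preincubation.

The existing fits will be labeled only "apparently noncompetitive," because imprecise KM estimates can mask an uncompetitive component that roughly triples potency at high serotonin. Turnover enriches inward-facing transporters, which the candidate may prefer.

An interval entirely above 1 will indicate such a component. Reference values are approximately 0.2 for competitive, 1 for pure noncompetitive, and 20 for uncompetitive behavior, with mixed inhibition between them. An interval covering both 1 and 3 will count as inconclusive.

We will estimate the apparent resting and substrate-saturated constants, Kic and Kiu, from 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]). Because the anticipated shift is based on very few compounds, no correction factor will be assumed. Every reported IC50 will carry its serotonin concentration.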